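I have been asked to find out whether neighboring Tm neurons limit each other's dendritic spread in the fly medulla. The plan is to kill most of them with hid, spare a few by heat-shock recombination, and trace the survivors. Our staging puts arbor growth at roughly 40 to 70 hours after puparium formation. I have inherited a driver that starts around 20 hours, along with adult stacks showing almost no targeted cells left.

Those stacks cannot tell me what a growing dendrite touched. Hid has to accumulate, the cells have to die, and their remains have to be cleared. About half the membrane signal could persist two days after onset, supplying contact cues throughout growth.

So I need a second driver, active by about 4 hours or earlier. My heat shock must fall after the cells emerge but before that driver activates, and I may get fewer isolated survivors.

I will coexpress membrane GFP and image both lines, with their hid-free controls, at 40, 55 and 70 hours and as adults. At a fixed region and depth, each brain gives R = mean GFP / mean neuropil counterstain. Loss is 1 − mean R(ablated) / mean R(same-stage control).

I will pick whichever driver leaves least during growth while preserving medulla layers and input targeting. If survivors spread further with earlier removal, lingering neighbors probably masked the effect. My estimate of half rests on thin evidence from another cell type, so my own time course decides.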